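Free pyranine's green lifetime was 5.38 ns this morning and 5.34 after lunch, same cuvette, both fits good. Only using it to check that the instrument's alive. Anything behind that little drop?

No, that's nothing to worry about. A 40 ps difference is about 0.7%, which is ordinary repeatability for a nanosecond lifetime, and both values agree with the roughly 5.3 to 5.4 ns expected for pyranine in water. The fitting software may quote a smaller uncertainty, but that usually reflects only counting noise and leaves out small changes in timing, background and temperature.

Your instrument is alive, so go ahead and measure. Log both numbers and keep the same fitting window for future checks. I'd only look closer if the value moved by more than about 0.1 to 0.15 ns or kept sliding in one direction over several days, and then I'd start with a fresh solution and a new instrument response.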